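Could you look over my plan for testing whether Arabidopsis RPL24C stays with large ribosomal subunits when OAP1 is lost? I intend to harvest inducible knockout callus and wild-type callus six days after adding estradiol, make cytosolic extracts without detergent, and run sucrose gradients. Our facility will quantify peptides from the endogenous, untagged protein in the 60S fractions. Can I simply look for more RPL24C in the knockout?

Yes, an increase is the right thing to look for. Following RPL24C causes trouble when the readout is RPL24C-YFP fluorescence in root meristems, which drops in the cytosol after OPNR complex knockout. You are measuring native protein in callus 60S fractions, and there OAP1 knockout gives the expected enrichment.

1. Confirm the knockout, and prepare independent callus samples of each genotype side by side.
2. Load the detergent-free extracts on 15% to 60% sucrose gradients.
3. Use the absorbance traces to collect the same 60S region from every gradient.
4. Divide each sample's RPL24C intensity by its total protein signal.
5. Compare knockout with wild type, taking the spread among replicates into account.

NOG1-1 and BUD20 should rise in the same data, which gives you supporting evidence at no extra cost. Describe the outcome as increased co-sedimentation with 60S particles, since a gradient does not measure the release reaction itself. Go ahead with native RPL24C as your main readout.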